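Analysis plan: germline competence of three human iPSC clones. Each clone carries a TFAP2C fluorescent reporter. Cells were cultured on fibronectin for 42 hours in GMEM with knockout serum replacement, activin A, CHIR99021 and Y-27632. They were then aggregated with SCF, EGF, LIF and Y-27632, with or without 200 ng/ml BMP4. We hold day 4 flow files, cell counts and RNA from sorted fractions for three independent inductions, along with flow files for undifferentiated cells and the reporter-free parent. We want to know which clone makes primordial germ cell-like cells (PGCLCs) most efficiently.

Compare the clones at 200 ng/ml BMP4, and use the aggregates without BMP4 as the negative control for induction. That choice would be unsafe after a preinduction containing both BMP4 and a WNT agonist, because some lines treated that way form PGCLCs best with no further BMP4. Our preinduction supplied activin A and CHIR99021, so the cells first met added BMP4 at aggregation. The standard analysis applies.

1. Exclude debris, doublets and dead cells by the same criteria in every file.

2. Within each induction, place the reporter gate above the main population of each clone's BMP4-free aggregates. Confirm that undifferentiated and reporter-free cells also fall below it, then apply it unchanged to the treated samples.

3. Record the positive percentage among live single cells for each clone and induction. Report the control percentage beside it so that readers can see the background.

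4. Calculate yield as the positive fraction multiplied by live cells per aggregate. A clone whose aggregates survive poorly can show a high percentage while supplying few cells.

5. Check identity by quantitative PCR on the sorted fractions. Positive cells should express SOX17, TFAP2C, POU5F1 and NANOS3, with less SOX2 than undifferentiated cells. Do not count a population that fails this check as PGCLCs.

6. Average replicate wells within each induction, and treat the induction as the unit of replication. Plot all three values for each clone, connecting those obtained in the same run, since efficiency varies between runs.

7. Select the clone with consistently high percentage and yield and the correct markers. If the order changes between runs, report the ranking as unresolved.

The conclusion will concern early germ cell specification under this protocol. It will not address whether the cells can become functional gametes.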